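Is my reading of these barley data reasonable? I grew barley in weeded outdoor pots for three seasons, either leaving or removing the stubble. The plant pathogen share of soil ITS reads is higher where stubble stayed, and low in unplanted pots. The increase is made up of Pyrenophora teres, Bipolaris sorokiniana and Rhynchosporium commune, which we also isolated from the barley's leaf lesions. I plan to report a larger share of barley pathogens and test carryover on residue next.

Match the responding fungi to their hosts, which your leaf isolates have already done: all three are established barley pathogens. A guild total misleads when its shift comes from a fungus living on some unnoticed plant, such as moss. Weeding and unplanted controls cannot exclude that, and you would then reanalyse without the fungus before suggesting a cause. Here the increase belongs to the crop's own pathogens, so there is nothing to discard, however dominant one may be. Report the higher share as planned and go ahead with the residue test.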